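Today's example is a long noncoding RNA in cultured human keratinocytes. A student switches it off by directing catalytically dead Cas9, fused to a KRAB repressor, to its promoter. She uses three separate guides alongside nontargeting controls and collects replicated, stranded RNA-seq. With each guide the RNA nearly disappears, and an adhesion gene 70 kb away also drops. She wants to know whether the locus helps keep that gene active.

She can reasonably say that it does, provided the usual controls hold.

Think about when we would hesitate. Cutting a locus out of the chromosome can remove termination signals on either strand while leaving promoters intact. Polymerase then travels into neighboring genes and changes their counts for reasons unrelated to normal regulation. But her Cas9 cuts nothing. Every termination signal is still in place, so she has no transcript with a deleted ending to track down.

She should therefore do the ordinary analysis. She fits the gene counts with a negative binomial model, compares each guide with the nontargeting controls, and reports fold changes with adjusted P values. Agreement among guides argues against off-target binding. She also checks that repressive chromatin has not spread to the adhesion gene's promoter, as anyone using KRAB should.

If those checks pass, she concludes that the locus supports the gene's expression in these cells. Whether it acts through the RNA, the act of transcription, or a DNA element near the promoter is her next question.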